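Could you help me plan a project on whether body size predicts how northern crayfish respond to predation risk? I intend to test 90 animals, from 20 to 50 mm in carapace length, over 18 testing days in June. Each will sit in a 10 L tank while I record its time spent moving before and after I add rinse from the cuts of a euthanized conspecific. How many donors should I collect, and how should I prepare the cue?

The customary donor per day would cost 18 animals, but a few may do. Although freezing is believed to inactivate alarm cue, this rinse still slows northern crayfish after about a month at −20°C, even diluted to one donor per 10 L.

Euthanize at least three donors, including both sexes, and rinse their cuts with 100 mL of water per animal. Filter, pool and immediately freeze in daily portions. Dilute each thawed portion tenfold to a hundredfold, and add 20 mL per tank within 3.5 hours.

Run a pilot in May with your intended dilution and longest storage time. Compare thawed rinse, equally diluted fresh rinse and water, scoring movement against each animal's baseline. Add food odour before both periods to keep the animals active.

Is frozen rinse sure to work? No. Results differ between labs, and your population may respond differently, which is why the pilot comes first. If thawed rinse is weaker, dilute it less or keep to fresh. If it equals fresh and beats water, test all 90 animals with frozen stock.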